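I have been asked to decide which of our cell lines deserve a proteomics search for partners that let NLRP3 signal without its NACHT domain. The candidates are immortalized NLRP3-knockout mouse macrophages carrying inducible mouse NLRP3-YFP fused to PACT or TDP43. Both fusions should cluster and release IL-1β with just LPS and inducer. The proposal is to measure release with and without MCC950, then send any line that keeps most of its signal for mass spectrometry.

That rule would send both lines forward for a bad reason. These clustered, trigger-free fusions resist MCC950 in these cells, so I should expect little or no drop even at 10 µM. An unmutated binding site and early dosing do not prevent this. Clustering probably loosens the closed NACHT conformation that the drug holds, but my plan does not depend on that explanation. What matters is that a flat curve cannot justify spending the proteomics budget on a bypass.

I need inhibitors that work on these fusions, and a direct test of the domain.

First, I will replace MCC950 with CY-09 at 1.56–6.25 µM and, in separate wells, oridonin at 0.5–2.5 µM. Both suppress these constructs dose-dependently.

Second, I will include the constitutively active R258W mutant to confirm that each drug is active.

Third, I will run a trimerized pyrin domain through the same doses. It signals without NACHT, so any inhibition of it points to priming, viability or downstream effects. I will interpret only doses that leave it alone.

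Fourth, the drugs will go in 30 minutes before LPS and inducer, since I cannot assume that they will undo established signaling.

Fifth, I will harvest supernatants about 11 hours later, measure IL-1β by ELISA and report 100 × treated/vehicle, using each construct's own vehicle wells.

Sixth, I will make a Walker A mutant of each fusion to disable ATP binding, and compare it with its parent at similar expression. Matching expression matters because a poorly expressed mutant could look inactive for a trivial reason. If a well-matched mutant loses activity, that fusion still needs NACHT, and the premise for searching that line is gone.

I am removing MCC950 resistance from the selection criteria. A line will be considered for mass spectrometry only if its Walker A version keeps signaling.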